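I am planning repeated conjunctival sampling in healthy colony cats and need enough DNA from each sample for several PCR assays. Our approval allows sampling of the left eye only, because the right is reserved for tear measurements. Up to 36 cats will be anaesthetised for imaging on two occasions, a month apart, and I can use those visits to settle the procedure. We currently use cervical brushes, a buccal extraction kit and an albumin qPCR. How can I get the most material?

Most people would first try a stiffer brush or a few more turns. That mainly helps detach cells, which must still be picked up and later released into the extract. On healthy feline conjunctiva, a small flocked swab can give around five times more host DNA despite its softness, even when the cat is asleep. The evidence covers a narrow range of devices and kits, so use your two visits as a crossover.

1. Work out the numbers. For 80% power, you need about 8 × (SD/difference)² + 2 cats, where SD describes the within-cat Ct differences. If you assume an SD of two cycles and want to detect 1.5 cycles, that is 17 cats. Enrol extra to cover exclusions.
2. Randomise half to the swab first and half to the brush first, then swap at the second visit. Keep the operator the same, and confirm that the eye has recovered.
3. Exclude cats that test positive for ocular infection or have inflamed eyes at either visit. Inflammatory cells add host DNA.
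4. Handle every sample as you will in the main project, because release is part of performance. One option is dry storage at −20 °C followed by extraction into 50 µL.
5. Run albumin in duplicate with a standard curve, placing each cat's two extracts on one plate.
6. Check both devices for inhibition. A tenfold dilution should add about 3.3 cycles.
7. Take mean brush Ct minus mean swab Ct for each cat. Rely on these differences, because raw values can overlap widely. Check that they are roughly normal and similar in both order groups, then apply a paired t-test.
8. Raise (1 + E) to the mean difference to obtain the swab-to-brush yield ratio, where efficiency E is 1 for perfect doubling.

Adopt the swab if its advantage holds. The result will describe host DNA yield, so it will not establish sensitivity for any infection.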